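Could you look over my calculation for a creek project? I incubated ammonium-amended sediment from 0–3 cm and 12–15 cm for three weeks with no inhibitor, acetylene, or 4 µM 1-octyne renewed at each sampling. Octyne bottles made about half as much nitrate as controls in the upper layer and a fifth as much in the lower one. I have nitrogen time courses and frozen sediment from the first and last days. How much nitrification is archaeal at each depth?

Most people would call those ratios the archaeal shares and conclude that archaea matter more near the surface. However, sediment bacteria can stay substantially active under replenished octyne, and weaker inhibition in the upper layer would produce the same pattern.

Without growth, and with archaea unaffected, your ratio is R = a + f(1 − a), where a is the archaeal share and f is the fraction of bacterial activity remaining. A ratio of one half fits any share from zero to one half.

Start by quantifying bacterial and archaeal amoA by qPCR in the frozen samples from every treatment. If bacteria multiplied under octyne while nitrate accumulated, inhibition was incomplete, assuming they grow only by oxidizing ammonia.

In that case, fit a two-group growth model to nitrate, ammonium and gene counts, separately for each depth. Fix f at one in controls, switch off both groups' oxidation under acetylene, and estimate bacterial f under octyne. Take shares from the integrated control rates. Until then, report "octyne-resistant nitrification" and say that it may include bacteria.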